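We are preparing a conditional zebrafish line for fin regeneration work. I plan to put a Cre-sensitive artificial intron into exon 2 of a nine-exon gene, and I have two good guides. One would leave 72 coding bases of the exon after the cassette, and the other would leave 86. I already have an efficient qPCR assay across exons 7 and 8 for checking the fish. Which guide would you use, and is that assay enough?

Use the site leaving 86 bases, and add an assay spanning the junction of that segment with exon 3. The cassette donor may splice directly onto exon 3, deleting the segment from a share of transcripts before Cre and almost every transcript after it. Losing 72 bases would bypass the cassette's stops and remove just 24 amino acids, possibly sparing function. Losing 86 shifts the frame, though you should translate the predicted message to confirm an early stop.

Once you have homozygotes, collect wild-type, unrecombined and recombined fin tissue. Amplify cDNA from exon 1 to several later exons and sequence every band, watching for one that is 86 bases short.

Then express both qPCR assays as 100 × 2^(−ΔΔCt) percent of wild type. Your existing assay includes skipped messages and may look normal, so a lower value at the new junction is the warning sign. Check protein loss if you have an antibody, and compare regeneration against both wild-type and Cre-negative fish.

Some insertions appear to splice cleanly, and there is no established skipping rate across genes, so let your own fish decide.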